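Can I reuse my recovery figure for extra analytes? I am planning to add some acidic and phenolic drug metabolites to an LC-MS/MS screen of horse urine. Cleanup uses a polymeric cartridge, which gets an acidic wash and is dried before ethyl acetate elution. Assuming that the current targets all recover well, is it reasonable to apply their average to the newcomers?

No, a borrowed figure can be roughly tenfold too high. With that urine workflow, 60 mg Oasis HLB recovers certain acids and phenols far worse than 30 mg Bond Elut Plexa, possibly through tight binding or leftover water. For 5-hydroxy-imidacloprid, HLB wins instead, and most compounds suit either.

Run your entire screen on both using pooled horse urine. Spike triplicates before extraction, and spike matching eluates before evaporation. Divide the former areas by the latter and multiply by 100. Keep your cartridge if recovery is nearly complete. Where losses are heavy, choose whichever best recovers your hardest-to-detect targets.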